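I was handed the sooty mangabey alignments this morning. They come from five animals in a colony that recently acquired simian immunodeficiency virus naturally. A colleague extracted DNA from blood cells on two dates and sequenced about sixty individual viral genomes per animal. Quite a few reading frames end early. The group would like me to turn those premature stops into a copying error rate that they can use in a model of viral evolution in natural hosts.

I should separate out host editing first, then count the remaining stops by independent origin. In cellular DNA, APOBEC3 damage could swamp the copying errors I am after. I don't know its extent in these animals, so I need to look.

I'll search for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If I find that signature, those target sites leave both my numerator and my denominator and get their own rate. Editing hits the same places independently, and merging its repeats could erase half or more of the real events. I'll merge them only with evidence of descent, such as shared linked mutations outside hotspots.

For the other sites, I'll compare each genome with its founder lineage's consensus and log the animal, lineage, date, position and substitution of every single-base stop. A plain tally could overcount, because defective genomes can persist and be copied. I'll therefore pool both dates within each animal and count each position and substitution once, giving N. Matches in different animals or clearly different founder lineages stay separate.

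Next I need T, the possible stop-creating substitutions at retained sites, summed over all scored genomes. Identical genomes stay in, as each could have revealed a mutation. Assuming equally likely substitutions, μ = 3N/T per nucleotide per cycle, and I'll attach an exact Poisson interval.

Could I be merging true coincidences? With n genomes offering R changes each, I expect R × n(n−1)/2 × (μ/3)² chance pairs. Trial values of R = 300, n = 60 and μ = 0.00003 give about 0.00005 per animal. That is negligible, although it says nothing about hotspots.

My write-up will list every repeat, show the unmerged estimate alongside, and flag stops common to many animals as possible hotspots or artifacts. Stops seen once may also be old, so my rate probably errs high. I'll compare it with a model of early diversification if the sampling allows.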